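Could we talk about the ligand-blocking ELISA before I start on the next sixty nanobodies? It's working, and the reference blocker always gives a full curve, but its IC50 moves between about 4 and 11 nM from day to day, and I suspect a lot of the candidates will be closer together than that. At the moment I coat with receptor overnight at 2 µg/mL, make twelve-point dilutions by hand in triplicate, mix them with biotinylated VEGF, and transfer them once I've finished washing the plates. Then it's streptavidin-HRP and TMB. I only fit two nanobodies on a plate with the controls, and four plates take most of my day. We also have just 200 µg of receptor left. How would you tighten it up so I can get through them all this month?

I'd fix the timing, then screen all sixty at three concentrations and save full curves for the best. The likeliest source of drift is your premix, which incubates for however long washing takes.

1. Wash and block plates first. Premix for a fixed hour, transfer by multichannel, and time the binding and TMB steps identically.
2. Freeze single-use aliquots of VEGF, receptor and reference. Use VEGF near its EC50, since excess raises the IC50 and makes strong blockers look alike.
3. Test coating at 0.5 and 1 µg/mL. At your present concentration, you have about ten plates at 100 µL per well, whereas 50 µL at 1 µg/mL gives about forty.
4. Screen at 3, 30 and 300 nM in duplicate. Twelve candidates per plate leaves room for controls, making five plates.
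5. Take the best twelve into eight-point, threefold curves in duplicate, four per plate with the reference. Three independent days need nine plates.
6. Report each IC50 relative to the same plate's reference, and treat differences under twofold as ties unless the repeats support them.

Including two optimization plates, that is sixteen plates and about 80 µg of receptor if the lighter coat works. If it doesn't, use half-area plates at 2 µg/mL. Separate tied leaders by off-rate or a cell assay.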